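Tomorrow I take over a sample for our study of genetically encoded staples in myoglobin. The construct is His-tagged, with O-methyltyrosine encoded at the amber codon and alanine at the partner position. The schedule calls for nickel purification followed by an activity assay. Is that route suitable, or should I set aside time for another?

I would worry if this myoglobin paired a cysteine with an encoded electrophile. Such chains can link to one another, and tagged nickel preparations can contain enough oligomer to discredit a good site. But O-methyltyrosine is not an electrophile, and alanine offers no thiol. Using an amber codon does not itself create that chemistry, so a second route would solve nothing. I will bind the protein to nickel, wash, elute with imidazole, exchange the buffer, check purity on a gel and run the assay as scheduled.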